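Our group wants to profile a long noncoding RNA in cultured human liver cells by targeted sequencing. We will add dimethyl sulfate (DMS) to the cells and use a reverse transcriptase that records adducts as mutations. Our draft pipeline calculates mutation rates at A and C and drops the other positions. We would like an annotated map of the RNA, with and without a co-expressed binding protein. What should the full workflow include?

Uridine signals from DMS-treated cells can carry information about modification. In human telomerase RNA overexpressed in HEK293 cells, reproducible U stops often coincide with pseudouridines, likely because pseudouridine reacts more readily. Results differ between labs, and your RNA, cells and mutational readout all differ from that setting, so check it yourselves. Dropping U would hide any such clue.

1. Calculate rates at all four bases. Record U and G signals above the untreated control in at least three experiments, and compare the uridines with known modification sites.

2. Retain those positions when comparing conditions, since a protein partner can weaken or erase such signals. A normalized 1.5-fold change is a workable cutoff for stop data, so check it against your replicate scatter. It does not prove contact.

3. Set up mapping with the carbodiimide CMCT. Mix 20 µl of total RNA (30 µg, never exposed to DMS), 80 µl of buffer (7 M urea, 4 mM EDTA, 50 mM bicine, near pH 9) and 20 µl of 1 M CMCT. Incubate for 10 minutes at 37 °C. In parallel, process cellular RNA without CMCT and an unmodified transcript with CMCT.

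4. Precipitate, then incubate in 50 mM sodium carbonate with 2 mM EDTA, pH 10.4, for four hours at 37 °C. This removes adducts from G and U while leaving them on pseudouridine.

5. Read the stops by primer extension. Widespread G and U stops suggest incomplete stripping.

6. Assign probable pseudouridine where only CMCT-treated cellular RNA stops. Consider local environment where there is no stop, and leave a site unassigned if either control also stops there. A uridine that is silent with DMS may still be modified.

Build your folding restraints from A and C alone, and show reproducible U signals on the map as possible pseudouridines until the CMCT results are in.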